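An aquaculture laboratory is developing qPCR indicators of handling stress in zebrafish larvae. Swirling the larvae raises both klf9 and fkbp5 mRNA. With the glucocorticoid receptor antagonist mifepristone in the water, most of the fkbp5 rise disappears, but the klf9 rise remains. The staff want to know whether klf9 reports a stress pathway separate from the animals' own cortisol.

Each transcript reports receptor activity through its own curve. Let m and g be the fractions of maximal induction for fkbp5 and klf9, with half-maximal cortisol doses M and G. Assuming hyperbolic responses, residual cortisol activity c gives m = c/(c + M), so c = Mm/(1 − m).

Substituting into g = c/(c + G), and writing R = M/G, yields g = Rm/(1 − m + Rm).

When m is 0.05, g is also 0.05 if R is 1, but about 0.9 if R is 200. Suppression of fkbp5 therefore cannot certify blockade of klf9 while R is unknown, as it is here.

To obtain R, measure both genes across cortisol dilutions in undisturbed larvae at the same sampling time. Because the model is approximate, confirm blockade directly by increasing mifepristone against a cortisol exposure that fully induces klf9 and covers stress levels. Use a tolerated dose that returns klf9 near baseline, and repeat the swirling alongside that control. Undiminished induction then supports a route outside this receptor. If no dose qualifies, cortisol remains a candidate.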